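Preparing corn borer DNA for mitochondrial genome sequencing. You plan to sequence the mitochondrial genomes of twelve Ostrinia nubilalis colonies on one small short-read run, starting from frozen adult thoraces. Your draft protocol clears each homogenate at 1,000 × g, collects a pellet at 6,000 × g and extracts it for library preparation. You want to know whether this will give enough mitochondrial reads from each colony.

Problem: In this moth, the 6,000 × g pellet is rich in nuclear DNA, so sequencing it wastes the enrichment. The fraction you need is in the liquid that your draft discards. Pelleting that liquid at 13,000 × g gives a mitochondrial-to-nuclear ratio hundreds of times higher.

Solution: Add a third spin, and run all three for 10 minutes each at 4 °C.

1. Grind three thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Frozen tissue works.
2. Remove the debris at 1,000 × g.
3. Transfer the supernatant and centrifuge it at 6,000 × g.
4. Transfer the supernatant again and centrifuge it at 13,000 × g.

Roughly a quarter of the reads from the last pellet should be mitochondrial, whereas unenriched DNA gives less than one percent. Allow about four times as many total reads as the mitochondrial reads you need, and make each colony's library from DNA extracted from its 13,000 × g pellet.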